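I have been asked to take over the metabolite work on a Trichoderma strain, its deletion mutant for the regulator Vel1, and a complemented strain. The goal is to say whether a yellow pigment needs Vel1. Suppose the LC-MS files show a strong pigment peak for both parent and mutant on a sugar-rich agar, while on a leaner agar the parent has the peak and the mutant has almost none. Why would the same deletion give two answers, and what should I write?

My first job is to compare mutant with parent within each medium and keep the two results apart. Pooling them, or trusting the agar with the biggest peaks, could erase a real dependence. An unchanged peak would tell me only that Vel1 is dispensable under that condition.

There is a precedent in laboratory Aspergillus niger of the N402 lineage. Mutants lacking LaeA make little or none of certain metabolites on Czapek yeast autolysate agar but still make them on yeast extract sucrose agar. Even there, the cause is unknown. The second medium may activate the pathways without the regulator, or output may fall on both and stay detectable on one. Those mutants also fail to acidify some media, so pH could be involved. For my fungus and regulator, these are only possibilities, and I need to check the pattern myself.

I will grow parent, mutant and complemented strain together, in triplicate on both agars, using the same incubation for all. At harvest I will measure agar pH and take three plugs of about 0.6 cm² per plate. I will extract with ethyl acetate, dichloromethane and methanol, dry, and redissolve in equal volumes of methanol for LC-MS.

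For each agar, I will divide the mutant's mean peak area by the parent's. That will show whether the strong peak on the rich agar is really at the parental level. I will also scan for other peaks that rise or fall. If pH differs between strains, I will repeat on buffered medium before suggesting direct regulation.

If the ratios agree after all, I can keep the more convenient agar and restrict my claims to the conditions tested. If they disagree, both stay. Provided the loss replicates and complementation restores the pigment, I will write that production depends on Vel1 on the lean agar, give the rich-agar ratio separately, and leave the mechanism open.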